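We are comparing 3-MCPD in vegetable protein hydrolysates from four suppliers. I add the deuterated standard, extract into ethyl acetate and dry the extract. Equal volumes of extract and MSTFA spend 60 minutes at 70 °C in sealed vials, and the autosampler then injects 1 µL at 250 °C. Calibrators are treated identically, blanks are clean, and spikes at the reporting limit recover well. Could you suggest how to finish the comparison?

MSTFA boils near 130 °C, so a hot liner can probably lose it before it reacts. That matters when reagent and extract first meet during injection, where an inlet near 100 °C may help, although reports are mixed and each lab should check by scanning temperatures.

Your derivatives have already formed during their hour in the vial, so keep 250 °C. Convert the analyte-to-standard ratios to concentrations with your calibration, correct for sample mass and dilution, and compare supplier means with confidence intervals across independent lots. Keep including your blanks and spikes.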